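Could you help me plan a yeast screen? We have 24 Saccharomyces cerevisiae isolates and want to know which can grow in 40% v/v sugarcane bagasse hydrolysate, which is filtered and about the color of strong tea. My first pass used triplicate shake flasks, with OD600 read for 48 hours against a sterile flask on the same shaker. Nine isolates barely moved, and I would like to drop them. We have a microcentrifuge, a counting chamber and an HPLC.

Keep those nine until you have measured their cells separately from the liquid's color. A sterile flask cannot reproduce color changes caused by cells. Clostridium thermocellum, whether wild type or tolerant, can fade poplar hydrolysate enough to read negative against such a control, and a smaller loss could flatten a modest growth curve. That evidence is qualitative and does not establish that yeast fades bagasse liquor, so this plan checks it.

1. Read the sterile medium against water. Its absorbance is the most that fading could hide. Compare it with the smallest rise you would count as growth.

2. Set up the flasks again, including sterile medium and a hydrolysate-free culture of each isolate to check the inoculum. Sample immediately after inoculation and at every later reading.

3. Mix each sample and read it against water. Centrifuge it and promptly read the clear supernatant, keeping the dilution and path length unchanged.

4. Calculate cell OD = whole-culture OD − supernatant OD. This step matters most. Use the supernatant from that same flask and time, because isolates may alter the color differently.

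5. Put the sterile medium through the same procedure. A drop on spinning indicates precipitate, which could be mistaken for cells. Sterile supernatant OD minus culture supernatant OD estimates the error in your original approach. If they match throughout, your ordinary blank is sufficient.

6. Score an isolate as growing when its cell OD increases by more than the noise among replicates.

7. Use the counting chamber on initial and later samples from flat or marginal flasks. Sugar consumption and ethanol production by HPLC give supporting evidence of activity. Work with changes from time zero, since the hydrolysate brings its own sugars and acetate.

8. Report confirmed negatives as "no growth detected within 48 hours," and incubate longer if slow starters would be useful. List any flat isolate you cannot retest as unresolved.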